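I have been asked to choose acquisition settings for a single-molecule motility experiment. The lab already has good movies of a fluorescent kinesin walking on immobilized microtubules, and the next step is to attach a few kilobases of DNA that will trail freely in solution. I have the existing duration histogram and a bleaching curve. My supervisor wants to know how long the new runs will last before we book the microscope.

My drag estimate will be far below a piconewton, but that does not justify reusing the old duration. I only see a run end when the motor escapes. DNA this large slows its diffusion about tenfold, which probably gives it extra chances to rebind within a frame, so consecutive runs look like one.

For kinesin-1 with 3 kb, an increase of roughly 35-50% is a sensible expectation. I will plan on 1.5 times our bare mean and choose illumination, movie length, and microtubule length to capture the tail even if the mean doubles. Otherwise bleaching could erase the difference.

The DNA needs its own color, because most motors may lack it and pooling would hide the effect. I will fit colocalized and bare runs with the same minimum duration and bootstrap the ratio. The evidence is limited and rebinding is inferred, so I will also see whether shorter DNA lowers that ratio.

If we later anchor the DNA, this factor no longer applies. Tension will pull detached motors backward, producing slips.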